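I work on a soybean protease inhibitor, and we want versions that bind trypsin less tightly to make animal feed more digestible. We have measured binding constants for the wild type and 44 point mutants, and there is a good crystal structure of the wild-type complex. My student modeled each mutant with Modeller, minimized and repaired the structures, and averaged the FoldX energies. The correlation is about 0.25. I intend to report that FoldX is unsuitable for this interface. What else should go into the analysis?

The missing piece is a comparison of builders. At present you can say only that FoldX performs poorly on these Modeller structures. Your student's care does not separate the two programs: repair keeps the backbone fixed, minimization stays near the starting geometry, and an average retains any bias its members share.

Have your student prepare roughly 20 Rosetta models for the wild type and each mutant, alongside an equal number from Modeller. Start from the same crystal and minimize identically, so that any difference traces to the builder. Repair and score both collections with FoldX, adding another fast score if convenient. Convert the dissociation constants using ΔG = RT ln Kd and correlate these with the per-mutant means. Resample mutants to put an interval on the difference between pairings, leaving about ten untouched for a final check.

For antibody complexes, the builder can matter by about a factor of two in correlation. That rests on little evidence and may not carry over to your inhibitor, which this comparison will reveal. If FoldX stays weak with both builders, your negative report will be much better founded.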